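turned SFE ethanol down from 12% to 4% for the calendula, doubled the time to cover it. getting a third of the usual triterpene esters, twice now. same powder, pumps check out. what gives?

Most likely 4% ethanol is too weak to get the esters out at your pressure. A weaker fluid can lower the level at which yield plateaus, so doubling the time may recover little. Ethanol raises solubility and probably helps swell the powder and release bound esters too. This varies, though, and some weak runs keep extracting and nearly catch up, so slow extraction is my second suspect. At the same total flow, you are passing only two thirds as much ethanol through the bed.

The third is recovery. With less ethanol washing the outlet, esters and waxes can deposit after the back pressure regulator. Check this first because it's quick: rinse the lines and separator with ethyl acetate or warm ethanol, as your seals allow, and assay the rinse. Then re-extract the spent powder at 12%. Compare milligrams of esters per gram of feed, since extract percentages shift with the modifier.

If the missing esters are in the rinse, warm the regulator and add makeup ethanol downstream of the vessel. If they're in the powder, collect timed fractions on your next 4% run. Small, steady amounts suggest a solubility limit, so run longer or raise the pressure. Faradiol esters extract even in neat CO2 at around 500 bar and 50 °C, if your rig is rated for it. Fractions that tail off early mean a low plateau, which calls for stronger conditions. You can also try prewetting the powder with ethanol and adding a 20 to 30 minute static soak.

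If you can't raise the pressure, try 8%, or return to 12% and stop as soon as the esters tail off, which may use less ethanol per gram recovered.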